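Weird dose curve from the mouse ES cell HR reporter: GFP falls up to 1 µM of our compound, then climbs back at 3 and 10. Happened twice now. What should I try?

My best bet is that the rebound is false green signal, either from the compound fluorescing or from stressed cells becoming autofluorescent. Repeat the curve with uncut reporter cells and parental ES cells at every dose, adding a viability dye.

If the parental cells turn green at 3 and 10 µM, it's background. You can check your existing files today by plotting GFP against a neighboring channel such as PE. Autofluorescence usually forms a dim diagonal that you can gate away from true GFP. Washing out the compound for a few hours before harvest may also help.

If uncut reporter cells turn green but parental cells don't, the compound is switching on the reporter without the nuclease, which can hide inhibition. Subtracting that background is only approximate, so remeasure those doses with a pre-cut, non-replicating HR plasmid, normalized to an intact version at each dose.

Next, look at viable cell counts. Heavy killing can leave unrepresentative survivors, so distrust doses where you lose more than about half the cells, and try a 24 hour exposure starting at cutting. Also check the top wells for crystals, since precipitation can lower the effective dose. If you see any, make fresh dilutions in warm medium, with matched DMSO, and stay below that concentration.

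If the cells are healthy and the extra GFP is bright and requires cutting, you may be hitting a second target. Check an EdU profile, since more cells in S/G2 can raise HR, and compare RAD51 foci after damage at 1 and 10 µM. Meanwhile, fit potency only through 1 µM and report the rebound separately.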